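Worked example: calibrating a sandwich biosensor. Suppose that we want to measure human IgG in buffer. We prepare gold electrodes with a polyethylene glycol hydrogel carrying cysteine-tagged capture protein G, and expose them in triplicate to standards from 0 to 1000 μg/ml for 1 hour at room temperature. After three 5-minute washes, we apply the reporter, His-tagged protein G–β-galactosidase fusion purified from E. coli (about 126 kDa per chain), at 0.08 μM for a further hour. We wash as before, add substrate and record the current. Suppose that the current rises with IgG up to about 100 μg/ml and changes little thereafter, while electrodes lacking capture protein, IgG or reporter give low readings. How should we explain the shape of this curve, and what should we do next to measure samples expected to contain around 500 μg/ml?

The reporter joins a small binding protein to a very large enzyme. Active β-galactosidase is a tetramer, so the assembled fusion is roughly 500 kDa, and we might wonder whether that bulk obstructs protein G or disturbs its folding.

To spoil the assay, the obstruction would have to leave too little binding for a usable signal. Yet the current rises with IgG and is low when capture protein, IgG or reporter is omitted. The fusion evidently binds captured IgG, stays through three washes and retains enzyme activity. Nor would weaker binding readily explain the plateau. At a fixed reporter concentration, it would label a smaller fraction of the captured IgG at every point, mainly lowering the height of the curve. Standards and samples would share that effect, so calibration absorbs it.

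The shape is best explained by saturation of the sensor. Each electrode carries a finite number of capture sites. At low concentrations, more IgG fills more sites, recruits more enzyme and yields more electroactive product. By about 100 μg/ml, nearly all accessible sites are occupied, and further IgG is simply washed away. Because that wash precedes the reporter, excess IgG cannot mop up reporter in solution, which is consistent with the curve staying level out to 1000 μg/ml.

An undiluted sample at 500 μg/ml would lie on the plateau, telling us only that it contains about 100 μg/ml or more. We should therefore dilute it in the same buffer as the standards. Dilutions of 1:10 and 1:20 give about 50 and 25 μg/ml, both on the rising part of the curve. We run these in triplicate beside fresh standards spanning 0–100 μg/ml, fit a saturation curve, interpolate and multiply by the dilution factor. For example, a reading of 24 μg/ml at 1:20 corresponds to 480 μg/ml in the original sample.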